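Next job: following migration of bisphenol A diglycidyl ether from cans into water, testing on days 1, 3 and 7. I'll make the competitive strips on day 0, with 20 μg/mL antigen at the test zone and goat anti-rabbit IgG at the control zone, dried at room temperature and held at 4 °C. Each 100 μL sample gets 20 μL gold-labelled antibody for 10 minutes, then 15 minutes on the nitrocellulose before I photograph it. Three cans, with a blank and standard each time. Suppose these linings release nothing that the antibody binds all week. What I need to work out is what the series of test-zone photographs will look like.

Your strips are competitive, so colour at the test zone comes from gold-labelled antibody that the sample has left unoccupied. If the cans release nothing it binds, the ten-minute incubation leaves it as free as it is in the blank. Any change over the week would then have to come from the strips or the way they run.

The format relies on an antigen that sticks to nitrocellulose and stays recognisable, as proteins generally do. The free diglycidyl ether is a small molecule, so I take your antigen to be the usual hapten-protein conjugate, which has those properties. Its unusual feature is that any remaining epoxide groups can hydrolyse. That matters over days in water, especially when warm, but should be much slower on a dry, cold membrane.

The dried proteins could also deteriorate, fading the test zone in a way that resembles migration. They would have to lose a sizeable share of their binding capacity within seven days, though, and dried conjugates and IgG normally keep for weeks to months. Store the strips sealed with desiccant and let them warm before opening. Your blank on each day uses a strip of the same age, so even slight fading would appear there too and would not be attributed to the cans.

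You should get an essentially unchanging series, with a clear red test zone for all three cans on days 1, 3 and 7, each about as strong as that day's blank. The standard should give a weaker or absent test zone, depending on its concentration, and the control zone should be red on every strip. Expect small differences from lighting and strip preparation, but no progressive fading. You would report that as no migration detected at the strips' detection limit.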